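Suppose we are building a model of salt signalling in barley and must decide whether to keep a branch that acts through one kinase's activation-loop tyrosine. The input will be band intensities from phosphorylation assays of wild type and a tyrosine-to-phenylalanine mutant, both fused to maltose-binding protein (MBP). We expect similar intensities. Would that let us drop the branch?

Each band arises from labelled phosphate accumulating over time through the work of one preparation of one fusion protein. Early in the reaction, and below detector saturation, its intensity is

I = I₀ + (b + cEk)t.

Here b is the background rate, c is the detection factor, E is the molar amount of enzyme, and k is activity per mole of that preparation.

Assume that a kinase-dead control shares the same background. Subtracting its slope leaves cEk. Equal molar amounts on one gel make c and E cancel in a ratio:

R = (mutant slope − dead slope)/(wild-type slope − dead slope).

Reading R as a property of the residue takes a further assumption, that construct and preparation affect mutant and wild type by the same factor. This is the step that can fail. In vitro, Arabidopsis SnRK2.6 Y182F is active with MBP and almost inactive with glutathione S-transferase (GST), while wild type works with both. The cause is unknown, since vectors, preparations and runs vary along with the tag. For barley, that is grounds to test the assumption.

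Sequence-verify all three forms under both tags, run short time courses together, and repeat with fresh protein. Calculate R for each tag, separately for autophosphorylation and substrate phosphorylation. Agreement within preparation variation supports reporting that ratio with the tags named. Reproducible disagreement makes the effect construct-dependent, so provisionally model the mutant as impaired and try assaying after tag removal, which may leave folding differences intact.

Finally, R contains no term for regulation inside a plant. Express the mutant from its native promoter in null barley, beside a wild-type rescue at comparable protein levels. Failure would show a functional defect without separating catalysis from regulation. Keep the branch in the model until the mutant restores the salt response.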